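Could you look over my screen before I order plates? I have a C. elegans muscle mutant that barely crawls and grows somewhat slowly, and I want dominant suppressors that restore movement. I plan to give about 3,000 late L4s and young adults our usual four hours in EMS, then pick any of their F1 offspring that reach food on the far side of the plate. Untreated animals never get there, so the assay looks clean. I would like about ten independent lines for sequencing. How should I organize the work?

The change that matters most is to treat the parents at about L2.

An ethylated guanine does not always mispair at the next replication, so the mutation may be fixed several divisions later. With older parents, that can happen inside the F1 embryo. You could pick a worm whose muscles carry a suppressor but whose germline does not. Treating young larvae allows fixation while the parent's germline is still dividing.

1. Time your strain's first molt on a pilot plate by watching for the pause in pumping. Wild-type worms are L2 about 16–24 hours after feeding at 20°C, but yours will probably lag.
2. Bleach adults, hatch the eggs overnight without food, and feed the arrested L1s together.
3. Give your usual EMS treatment at L2, when larvae are roughly a third of adult length. L1 to L3 is acceptable. A pale vulval crescent marks L4, which is later than ideal. Exclude adults, even eggless ones.
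4. Spread the parents over many plates and select repeatedly throughout the brood. Jackpots of identical siblings are much smaller than the few larval germ cells would suggest, usually just a handful.
5. Single several crawlers from each positive plate, since some will be sterile, but count only one line per plate as independent.
6. Score each candidate's F2. A heterozygote gives about three-quarters crawlers, an occasional homozygote gives only crawlers, and a candidate giving none was probably mosaic.
7. Divide the number of candidates with crawling F2 by the number of fertile candidates. If this fraction is low, treat earlier. Judge batches by independent heritable lines per treated parent.

Expect most candidates from young larvae to transmit and most from adults to fail. The evidence is limited, especially for the milder L4 penalty, and mosaicism is inferred from failed transmission, so use step 7 to check your own strain.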